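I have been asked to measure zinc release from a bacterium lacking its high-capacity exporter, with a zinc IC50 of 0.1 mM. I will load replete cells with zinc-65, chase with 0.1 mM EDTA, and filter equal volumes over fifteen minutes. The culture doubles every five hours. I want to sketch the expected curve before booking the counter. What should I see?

Growth might seem likely to distort the curve, but fifteen minutes is only a twentieth of a doubling.

What makes me pause is that the chase concentration matches the inhibitory concentration. A solution added to observe living cells can also dose them and shift the result. A zinc chase at the IC50 can overload a sensitive strain and reduce tracer efflux by about 40%, probably by inhibiting the cells or diluting their internal label.

Either route needs extra metal to enter, however, and my chase is EDTA. It supplies no zinc, and binds zinc outside the cells, limiting the return of released tracer. The matching numbers refer to different substances.

I therefore expect cell-associated counts to fall, with no slowdown from zinc overload. I will run the chase as written, fit C(t) = C0 × exp(−kt), and report k and the fraction retained beside the usual unchased control.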